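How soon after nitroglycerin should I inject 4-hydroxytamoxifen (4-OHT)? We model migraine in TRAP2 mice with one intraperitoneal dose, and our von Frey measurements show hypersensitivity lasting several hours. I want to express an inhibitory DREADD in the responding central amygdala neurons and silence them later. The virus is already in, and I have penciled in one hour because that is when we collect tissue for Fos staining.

Best answer: Choose the delay that best separates nitroglycerin from a vehicle injection. Scruffing and puncture activate the central amygdala too. The resulting CreER lingers, and 4-OHT works for hours, so early dosing can put your DREADD permanently into handling-responsive neurons. You would then silence both populations together.

Before using your virus cohort, test nitroglycerin and vehicle in reporter mice at two and five hours, plus a group given only 4-OHT. Habituate them for five days and avoid anesthesia during labeling. Give 50 mg/kg intraperitoneally, freshly made at 5 mg/mL in saline with 5% DMSO and 5% Tween-80.

Divide each mouse's amygdala cell density by its primary visual cortex density, provided treatment leaves that reference unchanged. This needs particular care in a migraine model. Take the delay where vehicle approaches the 4-OHT-only baseline and nitroglycerin stays high, even if it yields fewer cells.

Five hours is my starting guess, but it rests on preliminary formalin work, so let your pilot decide. Waiting may also lose neurons that respond only at onset.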